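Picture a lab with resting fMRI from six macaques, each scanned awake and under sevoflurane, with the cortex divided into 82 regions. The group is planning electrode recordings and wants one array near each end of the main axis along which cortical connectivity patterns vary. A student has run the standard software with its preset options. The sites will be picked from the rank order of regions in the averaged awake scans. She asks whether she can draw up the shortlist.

She can. Recall when the presets cause trouble. If you compare gradient range between brain states on a coarse atlas, keeping 10% of connections and using normalized angle similarity can hide a contraction, so you plan runs with other kernels and densities. But her sites depend on the order of regions within one state. The sevoflurane scans never enter the decision, and no ranges are compared. She should keep the usual settings, check that the map is anatomically sensible and consistent across animals, and take candidates from both ends.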